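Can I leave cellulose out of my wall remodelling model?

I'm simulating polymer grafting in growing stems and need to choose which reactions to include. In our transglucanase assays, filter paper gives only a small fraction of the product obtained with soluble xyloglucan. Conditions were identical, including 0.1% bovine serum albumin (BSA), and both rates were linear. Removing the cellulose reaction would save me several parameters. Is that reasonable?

Rates on insoluble cellulose can depend heavily on carrier protein even when soluble rates hardly do. The likely reason is that fibres trap enzyme where it can reach few chains. Your 0.1% BSA may leave paper activity far below what 3% would give, even with linear kinetics, so keep the reaction for now.

Repeat both assays at 0, 0.1, 0.5, 1, 3, 5 and 10% BSA, wetting each 20 mg of paper with 20 µl. Look for an increase specific to paper, and take the ratio where it first plateaus.

Alongside, incubate acceptor-free enzyme on paper overnight in a humid box at those concentrations. Extract with buffer for about six hours and assay on xyloglucan. Divide by the activity of enzyme treated identically without paper. If this fraction grows with BSA, trapping is supported. The evidence across enzymes is thin, so you need your own check.

Even the corrected ratio isn't a wall parameter. Cellulose's contribution in stems could be considerably smaller, so try a range of values before deleting it.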